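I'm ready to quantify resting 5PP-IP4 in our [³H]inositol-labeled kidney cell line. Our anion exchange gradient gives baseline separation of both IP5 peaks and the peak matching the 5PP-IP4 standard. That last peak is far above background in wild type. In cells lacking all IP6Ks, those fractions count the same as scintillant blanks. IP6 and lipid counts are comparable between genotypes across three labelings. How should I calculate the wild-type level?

Integrate the whole wild-type peak, subtract counter background, divide by lipid counts and average your three labelings.

A correction becomes necessary when complete IP6K loss shrinks this peak but leaves an unidentified co-eluting remnant, which can happen even when most of the resting signal depends on IP6Ks. Your well-labeled knockout reads at background there, so you have no remnant to subtract. The earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak can rise in knockouts, but your gradient already keeps it outside the window. Report your normalized value as 5PP-IP4.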